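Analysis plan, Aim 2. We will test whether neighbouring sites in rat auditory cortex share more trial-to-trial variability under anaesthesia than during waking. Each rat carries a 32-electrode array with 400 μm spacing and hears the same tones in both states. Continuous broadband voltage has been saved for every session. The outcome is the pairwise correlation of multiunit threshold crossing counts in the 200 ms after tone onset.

Voltages will be whitened across channels before detection, because shared background can survive median subtraction and trigger simultaneous crossings, inflating correlations despite normal waveforms. From high-passed, median-subtracted data X, we will decompose the covariance as EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ, with ε a small stabilizer. We will then recompute W from X, omitting events exceeding 3σ in WX, apply it to all data, and initially threshold at −6σ of the whitened background. Since supporting evidence is limited, we will compare ±0.5 ms coincidences with chance in each state, before and after whitening.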